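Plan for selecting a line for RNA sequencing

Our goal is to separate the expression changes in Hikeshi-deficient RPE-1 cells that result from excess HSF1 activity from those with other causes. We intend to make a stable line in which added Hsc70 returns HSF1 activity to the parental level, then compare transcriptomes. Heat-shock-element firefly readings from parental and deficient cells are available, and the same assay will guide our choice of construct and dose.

The natural first attempt is to raise the dose of ordinary Hsc70 until the light reaches baseline. That point may never come. With its importer missing, the chaperone accumulates outside the nucleus, where it has little access to HSF1 but may prolong luciferase activity. The signal can then climb, and picking the dimmest culture would favor weak expression. We would sequence cells that had never been rescued.

Selection will instead proceed as follows.

1. We will make candidates from Hsc70 bearing a classical nuclear localization signal, which bypasses Hikeshi, and verify nuclear entry by imaging.
2. We will titrate them alongside untargeted and export-tagged Hsc70, using restored Hikeshi as the benchmark.
3. We will score each dose as reporter luminescence divided by constitutive luminescence from the same luciferase variant in parallel cultures.
4. We will advance the lowest dose that brings both this score and HSPA1A, DNAJB1 and HSPH1 transcripts near parental values. HSF1 knockdown will test which changes depend on HSF1.

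The upward response is known from only one cell type and its cause is unconfirmed, so step 2 will determine its direction and size here.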